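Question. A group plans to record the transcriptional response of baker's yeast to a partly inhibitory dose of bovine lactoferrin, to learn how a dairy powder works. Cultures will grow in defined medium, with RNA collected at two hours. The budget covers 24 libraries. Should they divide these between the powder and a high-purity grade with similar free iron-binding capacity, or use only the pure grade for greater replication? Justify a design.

Model answer. The second design lets one preparation stand in for another because their main ingredient is the same. Yet a small, highly active fraction can dominate a material's behaviour, and such fractions vary with production. In sugar analysis, a tissue-derived enzyme sold to remove fucose can make chains seem to contain that sugar when they don't, probably because a trace of another enzyme acts on them.

Here the active minority is probably lactoferrin fragments. If the pure grade lacks them, it may barely affect growth at the powder's working dose. At a higher dose it might give a different response, which the group would wrongly publish as the powder's mode of action.

They should use both, because comparable capacity for iron does not establish comparable potency. Largely intact lactoferrin can need about sixteen times the concentration, even after depletion to lower saturation. Fragment-rich powder can keep its activity through dialysis and lose it on iron loading, so neither observation proves simple iron starvation.

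Before sequencing, they should assess fragments by SDS-PAGE at 2 and 100 μg per lane, and titrate untreated, depleted and loaded portions of each product to 1,024 μg/ml. Those six preparations at one protein dose, plus a no-protein control, take 21 libraries in triplicate. Contrasts within a product then address iron, and the contrast between depleted products addresses source.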